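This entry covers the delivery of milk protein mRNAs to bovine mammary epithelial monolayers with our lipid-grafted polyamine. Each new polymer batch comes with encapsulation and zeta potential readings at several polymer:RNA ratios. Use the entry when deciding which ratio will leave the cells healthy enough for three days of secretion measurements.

1. Measure particle diameter after the normal incubation, especially at low ratios. Complexes can aggregate despite full encapsulation and a zeta potential above +40 mV.
2. Check viability wherever diameters approach a micron. Aggregates probably settle onto cells, so less polymer can mean more expression and more death.
3. Remix aggregating samples at pH 5.4 with unchanged amounts, alongside buffer-only and polymer-only controls. If size drops and survival improves, aggregation is implicated, although pH may have other effects.
4. Try higher ratios first for routine work, because acidic mixing can weaken delivery.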